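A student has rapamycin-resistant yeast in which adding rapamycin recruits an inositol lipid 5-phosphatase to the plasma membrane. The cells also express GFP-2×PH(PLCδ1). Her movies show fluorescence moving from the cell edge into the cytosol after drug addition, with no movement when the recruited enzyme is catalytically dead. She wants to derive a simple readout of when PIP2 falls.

Start from approximate binding equilibrium: bound probe divided by free probe equals available PIP2 divided by the effective dissociation constant. A drug that merely binds PIP2 might barely change this ratio, because the tight probe probably wins the competition. Partial depletion beforehand would then be needed.

Here rapamycin recruits an enzyme that destroys the binding sites, so the ratio falls as PIP2 is consumed. She can therefore divide background-corrected edge intensity by cytosolic intensity, normalize to the pretreatment value, and plot the result against time beside the inactive control.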